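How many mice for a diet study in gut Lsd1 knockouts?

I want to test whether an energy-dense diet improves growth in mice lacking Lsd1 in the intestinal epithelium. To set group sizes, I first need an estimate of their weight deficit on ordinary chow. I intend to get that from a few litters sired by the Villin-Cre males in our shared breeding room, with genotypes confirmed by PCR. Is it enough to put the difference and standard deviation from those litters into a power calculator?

First establish which Villin-Cre those males carry, since you could end up with no deficit to rescue. Mice completely deleted for epithelial Lsd1 by JAX 021504 fall behind in weight from 2-4 weeks, and most develop diarrhea by 12 weeks. With the constitutive Robine line, 10-40% of the epithelium can escape and the mice appear healthy. Normal crypts making up for the loss is a likely explanation, though strain background or housing could be responsible. A calculator cannot correct an estimate taken from the wrong model.

Look up the stock number, and obtain JAX 021504 if you have something else. Stain sections of small bowel and colon for LSD1, including Cre-negative littermates, and look for crypts that remain positive. PCR cannot exclude them.

Not all labs see the same outcome, so make your pilot a simultaneous comparison of the house line and the fully deleting line, each with littermate controls. Track weight and stool between 2 and 12 weeks, and treat a deficit in only one as evidence that the choice matters. Take the mean difference and standard deviation from the cross with complete loss on staining, and use that cross for the diet study.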